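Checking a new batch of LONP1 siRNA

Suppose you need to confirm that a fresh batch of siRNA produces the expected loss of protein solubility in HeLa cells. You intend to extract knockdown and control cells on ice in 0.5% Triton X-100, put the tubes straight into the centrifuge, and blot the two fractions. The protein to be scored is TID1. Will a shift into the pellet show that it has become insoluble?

Yes, and the ordinary extraction will do. Gentle lysis becomes a problem when the target is the membrane protein COX2. It pellets from mild extracts of LONP1-depleted human cells, but less of it does so after sonication, so the gentle pellet overstates how much is strongly insoluble. Your target is the matrix protein TID1. Like CLPX, it is just as insoluble in sonicated NP-40 lysates of depleted cells as in unsonicated Triton X-100 or dodecyl maltoside.

1. Harvest matched amounts of knockdown and control cells, saving a little of each for a LONP1 blot. The control shows how much TID1 pellets ordinarily.
2. Extract for 15 minutes on ice in 0.5% Triton X-100, 300 mM NaCl and 50 mM Tris, pH 7.5. Write down the lysate volume, because you will need to match it later.
3. Centrifuge at 14,000 rpm for 15 minutes at 4°C. Move each supernatant to a clean tube, since the calculation uses both fractions.
4. Wash each pellet twice with PBS so that leftover soluble TID1 is not counted as insoluble.
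5. Dissolve the pellet for an hour in 8 M urea with 1% SDS, using the volume you wrote down. Equal volumes of the two fractions now represent equal numbers of cells.
6. Blot equal volumes for TID1 and work out pellet/(pellet + supernatant). Use unsaturated exposures, because a saturated band distorts the ratio.
7. Record total TID1 separately, so that a change in amount is not confused with a change in solubility.

If LONP1 is depleted and the pellet share rises above that of the control, record that TID1 has shifted into the insoluble fraction and accept the batch.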